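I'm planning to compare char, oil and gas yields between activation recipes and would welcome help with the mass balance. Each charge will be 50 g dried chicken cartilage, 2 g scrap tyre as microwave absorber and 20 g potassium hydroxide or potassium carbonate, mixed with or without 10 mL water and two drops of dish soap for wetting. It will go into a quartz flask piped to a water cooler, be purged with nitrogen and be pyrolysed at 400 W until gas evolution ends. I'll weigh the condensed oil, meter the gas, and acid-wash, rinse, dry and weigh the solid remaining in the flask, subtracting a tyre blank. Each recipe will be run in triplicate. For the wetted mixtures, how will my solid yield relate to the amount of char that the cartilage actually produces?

Your weighing counts only char that stays in the flask and survives washing. Before pyrolysis, hot concentrated alkali, especially hydroxide, will digest cartilage into a viscous, surface-active paste, with soap adding to its tendency to foam. Your 10 mL of water then makes roughly 17 litres of steam, followed by ammonia and pyrolysis gases. Trapping even a small fraction could fill a laboratory flask and push material into the neck and cooler. That material would be missed as solid or weighed as oil, and losing 5 g of cartilage would lower your char yield by roughly a tenth.

Of the material that stays, some carbon becomes gas during activation, which is a real recipe effect. Washing then removes salts as intended, but can also lose fines. Fine filtration should keep that loss small. The tyre blank corrects neither fines from cartilage nor its carryover.

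I would expect the wetted mixtures to foam over and understate the char yield, especially with hydroxide, by an amount that depends on headspace and needs a trial run. Dry the impregnated charge first, use an oversized flask with a weighed foam trap, and recover any deposits separately. Also correct the oil for water and entrained material before comparing recipes.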